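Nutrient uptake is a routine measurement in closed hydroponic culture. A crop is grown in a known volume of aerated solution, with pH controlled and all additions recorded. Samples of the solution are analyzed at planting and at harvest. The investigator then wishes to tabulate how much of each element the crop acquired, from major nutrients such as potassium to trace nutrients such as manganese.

A table built on solution losses alone may overstate manganese uptake twofold or more, even when its other entries are sound. Between none and over half of the depleted manganese is not found in the crop. Neither chelation nor a pH of 5.8 ensures agreement, and roots should not be presumed to contain the remainder.

Determine uptake by drying, weighing and analyzing every plant part, keeping young leaves, mature leaves and roots separate, and summing mass times concentration. Where tissue data are unavailable, state depletion as a maximum and leave it unadjusted.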